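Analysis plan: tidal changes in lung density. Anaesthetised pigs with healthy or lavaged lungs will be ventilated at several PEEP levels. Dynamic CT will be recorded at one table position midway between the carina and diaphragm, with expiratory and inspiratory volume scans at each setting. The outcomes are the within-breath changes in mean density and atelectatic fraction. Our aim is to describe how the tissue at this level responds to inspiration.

Report each inspiratory fall as a fixed-plane measurement that is probably conservative, and give a motion-adjusted density change beside it. Just above the pig's diaphragm, density rises towards the hila by around 3 HU/mm. Inspiration pushes this denser lung caudally into the plane, so simple subtraction understates the fall in the original tissue, probably by 5–15 HU. Basal collapse suggests the reverse, but most tissue travels only a few millimetres, so the local gradient decides the direction.

The adjustment will proceed as follows.

1. We will record three adjacent slices simultaneously during ongoing ventilation, because breath holds permit extra recruitment and may change the gradient.
2. Large vessels and bronchi will be removed by one rule throughout, since even small inclusions shift the mean.
3. Inspiratory mean density will be regressed on slice position to give g, positive for a cranial rise.
4. Expiratory volumes will be deformably registered to inspiratory volumes at every PEEP. After inspecting alignment, we will calculate the slice's mean caudal displacement, d. Ventral, middle and dorsal bands will also be examined, as movement should peak in the middle third after lavage and in the middle and dependent thirds in health.
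5. With changes defined as inspiration minus expiration, tissue change will be estimated as observed change − g × d.
6. The adjustment will be checked against the difference between tracked-tissue and fixed-plane changes in the volume scans.

Small inspiratory rises in density or blood fraction will be flagged as possible artefacts. Differences between the slice and whole-lung scans will not serve as a correction, because they can also reflect regional variation and breath holding.

Findings on the gradient vary between laboratories, and the adjustment lacks direct validation. We will therefore confirm the sign of g in our animals and remeasure it for any new level, posture or injury model.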